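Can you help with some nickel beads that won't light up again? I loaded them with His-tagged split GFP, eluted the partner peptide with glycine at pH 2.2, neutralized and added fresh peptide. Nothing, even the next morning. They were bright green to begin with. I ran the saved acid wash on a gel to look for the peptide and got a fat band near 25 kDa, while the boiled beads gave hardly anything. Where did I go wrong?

The acid wash took your His-tagged protein off the beads along with the peptide. Histidines become protonated and let go of nickel below about pH 5 to 6, so pH 2.2 is a very effective elution. The 25 kDa band is the right size for the large GFP fragment, and the nearly empty boiled beads confirm that the fresh peptide had nothing to bind. The peptide itself is too small to see on most gels.

For the next attempt, I would attach the protein covalently:

1. Exchange it into amine-free buffer, such as 0.1 M HEPES with 150 mM NaCl at pH 7.5 to 8. Tris, glycine and imidazole all interfere with coupling.
2. Couple about 1 mg per mL of NHS-activated agarose for two hours at room temperature, then block with 0.1 M Tris at pH 8. Do this before adding peptide, which would otherwise be coupled too. Iodoacetyl resin gives better orientation if you have an exposed cysteine.
3. Add peptide, let the signal develop, and strip with three short glycine washes, removing each before neutralizing so the peptide can't rebind.
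4. Return the beads to pH 7.5 to 8 and read the blank there, because acid quenches GFP whether or not the peptide has left. Add 5 to 10 µM fresh peptide and follow recovery for a few hours and overnight.

Try three cycles on a small aliquot first, since the protein still has to refold each time.

If you'd rather stay with nickel, strip with 6 M guanidine at pH 8, which His tags tolerate, then wash gradually back into buffer. Expect some loss per cycle. Simply loading fresh protein each time also works, and the beads should be reusable after re-equilibration, or recharging if they have lost their blue color.

Keep any remaining acid wash. Neutralize it with 1 M Tris at pH 8 and add peptide, and if it turns green, your protein can recover from the acid treatment.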